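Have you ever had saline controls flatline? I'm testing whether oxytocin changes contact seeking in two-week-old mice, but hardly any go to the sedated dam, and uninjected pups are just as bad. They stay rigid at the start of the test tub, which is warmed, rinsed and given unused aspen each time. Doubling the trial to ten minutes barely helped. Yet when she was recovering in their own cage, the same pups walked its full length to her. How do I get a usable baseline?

Put their own cage's bedding in the tub. The rinsed tub and unused aspen probably make them freeze because the floor doesn't smell of home, and the dam's scent alone may not be enough. They have already shown that they can and will reach her.

Start with 30 cc of soiled bedding, leaving out the nest, per 100 cc of clean. Spread it evenly so that no patch competes with her, and lay a new portion for each pup. Start them about 10 to 15 cm from the dam and return to five minutes. Check first with uninjected littermates on the mixture versus unused aspen, keeping her sedation depth the same, then confirm with saline.

If they still freeze, try a larger soiled share, as the best ratio is uncertain, or test in the home cage with the nest and littermates removed. Score first movement, arrival and contact time separately, since oxytocin could alter freezing or cause sedation, and lengthen the distance if controls arrive almost instantly.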